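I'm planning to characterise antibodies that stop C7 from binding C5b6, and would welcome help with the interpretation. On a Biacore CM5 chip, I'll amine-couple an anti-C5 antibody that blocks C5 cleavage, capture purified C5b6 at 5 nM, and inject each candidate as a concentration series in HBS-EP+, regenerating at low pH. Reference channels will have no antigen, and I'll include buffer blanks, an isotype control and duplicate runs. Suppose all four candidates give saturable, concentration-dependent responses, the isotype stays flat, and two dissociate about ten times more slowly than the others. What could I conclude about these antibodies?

One concern is that the capture antibody could distort C5b6 or cover its C7-binding surface. That would chiefly cause missing responses, however, and all four candidates bind saturably. Their epitopes are therefore accessible, whether or not the captured complex can still recruit C7. The flat isotype and antigen-free reference also argue against nonspecific sticking or binding to the capture antibody.

The dissociation rates need a little more care. Intact IgG can bridge neighbouring complexes, and C5b6 can itself leave the capture antibody. Buffer blanks over captured antigen correct for the latter drift. Bridging depends on surface density and epitope geometry, so it can slow dissociation and alter the size of the gap. A tenfold difference under matched conditions is a useful ranking of the whole antibodies, although intrinsic rates would require Fabs or sparse capture.

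All four candidates therefore bind captured C5b6 specifically, and two form complexes that last roughly ten times longer in this format. Those two are sensible leads, with higher apparent affinity if their association rates are comparable. This experiment does not establish whether they also recognise free C5 or C6, whether they block C7 directly or allosterically, or which inhibits most potently.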